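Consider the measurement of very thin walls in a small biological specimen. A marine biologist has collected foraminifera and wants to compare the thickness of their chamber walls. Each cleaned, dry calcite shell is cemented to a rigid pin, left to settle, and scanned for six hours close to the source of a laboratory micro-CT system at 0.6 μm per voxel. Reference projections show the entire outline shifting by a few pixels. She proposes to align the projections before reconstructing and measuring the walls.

Such data arise when the stage, mount, or X-ray focal spot moves slightly during a long acquisition. Each projection records the same object at a slightly different position, and the uncorrected reconstruction has blurred edges.

Alignment works provided that the object keeps its shape. That condition can fail in moist, delicate tissue, where radiant heat from a nearby source can deform layers one cell thick. Those specimens call for support in cocoa butter and layers of reflective Mylar around the tube, because shifting an image cannot reverse the collapse of a membrane.

The specimen here is dry calcite. It has no soft membranes to collapse, and mild warming changes its dimensions by far less than a voxel. The biologist's proposal is therefore sound, and no embedding or wrapping is needed.

To carry it out, estimate the displacement from the reference projections, shift each projection back accordingly, and reconstruct the volume. Confirm that the walls have single, sharp edges. Then segment shell from air and measure thickness, applying the same threshold rule to all specimens.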